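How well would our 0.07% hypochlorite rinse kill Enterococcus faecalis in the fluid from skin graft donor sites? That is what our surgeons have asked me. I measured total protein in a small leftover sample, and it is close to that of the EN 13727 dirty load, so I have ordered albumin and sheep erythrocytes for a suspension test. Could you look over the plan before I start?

Matching total protein is customary, but composition matters more for chlorine. Erythrocytes can quench it excessively and understate killing, while low albumin alone overstates killing. Imitate the peptides in exudate instead. Suspend your bacteria in broth (15 g/L casein peptone, 5 g/L soy peptone, 5 g/L sodium chloride, pH 7.2). Hold one volume with one volume of 3 g/L albumin for two minutes, then add eight volumes of rinse, giving 2 g/L peptone and 0.3 g/L albumin. Validation is sparse, so compare with equally diluted donor-site fluid if you can.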